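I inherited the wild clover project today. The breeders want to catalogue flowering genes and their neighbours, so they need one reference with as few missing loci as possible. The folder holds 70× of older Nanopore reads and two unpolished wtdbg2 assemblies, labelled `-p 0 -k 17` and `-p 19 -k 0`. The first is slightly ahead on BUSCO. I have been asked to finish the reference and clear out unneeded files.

Those labels mean plain versus homopolymer-compressed seeds, so the runner-up may hold loci the leader lacks. Before deleting anything, I'll compare complete BUSCO identifiers, because totals conceal such differences, and align the drafts to look for bridged breaks. If they complement each other, I'll use quickmerge, with the leader as query, `-ml 10000` and `-l` around the runner-up's N50. I don't know that clover will benefit, so I'll keep the product only if it is more complete and contiguous than both equally polished inputs, without inflated size or duplication.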